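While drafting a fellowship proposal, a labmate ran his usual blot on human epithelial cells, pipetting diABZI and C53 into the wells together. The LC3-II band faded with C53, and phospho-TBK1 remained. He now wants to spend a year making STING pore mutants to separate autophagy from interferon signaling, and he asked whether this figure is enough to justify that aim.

The figure cannot yet justify it. Dosed that way, C53 can stall STING short of the Golgi in puncta that keep activating TBK1, so misplaced STING could explain the faded band. He should time Golgi arrival by STING/GM130 staining, then repeat with diABZI first and C53 at the Golgi peak, before LC3 puncta develop, harvesting at two hours. Confocal images must show STING reaching and clearing the Golgi. Evidence for stalling is inconsistent across labs, so he should also image co-dosed wells. If lipidation still falls despite normal transport, his aim has pharmacological support.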